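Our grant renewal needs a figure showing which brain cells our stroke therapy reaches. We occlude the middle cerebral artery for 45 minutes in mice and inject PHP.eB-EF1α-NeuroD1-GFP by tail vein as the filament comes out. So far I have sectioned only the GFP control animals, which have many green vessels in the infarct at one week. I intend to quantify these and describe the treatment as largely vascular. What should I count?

Count cells in stroke mice given NeuroD1-GFP itself, on your treatment protocol. Cargo can change the pattern despite an identical capsid and promoter. At one week, expect endothelium to form roughly half of labeled cells with GFP alone, but perhaps one in a hundred with NeuroD1, which mostly labels neurons. Those estimates are thinly supported, so verify them with CD31, NeuN and NeuroD1 co-staining, region by region, at days 3 and 7 and your endpoint. Keep injured and healthy GFP mice as comparisons, and check unlabeled endothelium for cargo RNA before calling it negative.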